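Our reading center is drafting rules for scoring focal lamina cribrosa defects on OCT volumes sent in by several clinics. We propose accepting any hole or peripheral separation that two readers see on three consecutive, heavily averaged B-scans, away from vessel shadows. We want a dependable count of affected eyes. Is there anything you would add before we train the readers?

Add a polarization check for peripheral separations. Scleral birefringence can make intact tissue at the laminar border look dark on conventional OCT. Because this is a repeatable optical effect, averaging, consecutive slices and reader agreement cannot rule it out.

Find out which clinics already supply polarization-independent images, since those need no extra check. Have the others refer flagged eyes for dense volumes with polarization-diversity detection, keeping the two reference powers equal. Request two reconstructions of the complex channel signals: the conventional equivalent, |E1 + E2|², and the polarization-independent version, |E1|² + |E2|².

Readers should first recover the separation in the conventional equivalent, which establishes that they have the right slice. They should then switch versions, rejecting it if tissue appears and accepting it if it stays dark without a shadow. Paired en face views should agree.

Score untested separations as "suspected defect, birefringence artifact not excluded." Tabulate them by device, apart from central holes, and give totals with and without them. Avoid subtracting a fixed percentage, because the artifact rate is poorly known and may differ among instruments.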